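**Interpreting faint skin fluorescence**

A rat that eats one gram with two still in its gut is as full as one that eats three from empty. Dividing the following pause by meal size assumes no leftovers, so an identical pause credits the smaller meal with triple the satiety.

A smooth curve fitted to simulated free energies suffers likewise if noise is set to sampling error alone. Any further mismatch must be explained by the curve, which develops spurious bends. Both analyses treat an unknown as settled, and distort the answer to accommodate it.

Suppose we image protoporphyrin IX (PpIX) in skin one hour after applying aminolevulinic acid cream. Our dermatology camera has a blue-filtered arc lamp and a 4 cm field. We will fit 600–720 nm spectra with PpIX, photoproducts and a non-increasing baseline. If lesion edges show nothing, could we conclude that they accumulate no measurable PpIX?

The baseline's direction is our supposedly settled unknown, and PpIX takes the strain, as satiety and curve shape did. Surgical microscope lamps can leak enough white light to reverse autofluorescence's downward slope. Our camera may too. That would broaden uncertainties and probably depress weak PpIX, making fluorescent edges look empty. A larger noise allowance would leave that error in place, so change the baseline itself.

1. Record untreated skin and a nonfluorescent reflector, looking for a rise toward 720 nm.
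2. Fit a straight baseline whose slope can be positive or negative, keeping fluorophore amplitudes nonnegative.
3. Add known PpIX signals to the blank spectra and refit to estimate any bias.
4. Report an edge pixel as undetected only if its new amplitude fails to exceed its own 99.99% confidence half-width.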